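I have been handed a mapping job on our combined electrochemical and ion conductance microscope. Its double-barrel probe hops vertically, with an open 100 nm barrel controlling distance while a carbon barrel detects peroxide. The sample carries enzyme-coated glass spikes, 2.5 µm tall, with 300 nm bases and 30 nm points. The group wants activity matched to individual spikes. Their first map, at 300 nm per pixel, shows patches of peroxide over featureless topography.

Before calling the spikes missing, I need to ask whether they would stop this probe. Distance control still depends on ion current reaching a setpoint. The walls are arctan[(300 − 30)/5000] from vertical, roughly 3°, and the points are smaller than both aperture and pixel. The probe could travel to the floor with hardly any obstruction. Deconvolution cannot restore a peak that was never recorded.

I'll lean the probe and its hopping axis toward the wall normal, starting at 35° above the glass. Hops must exceed 2.5/sin 35°, about 4.4 µm. Shadows will extend 2.5/tan 35°, about 3.6 µm, so I'll also scan with the sample turned around.

The raw spikes should resemble steps. I'll correct the slope and convert to height using w sin 35° + u cos 35°, where w runs back along the probe and u is perpendicular and upward.

These are only geometric estimates, and I can't exclude sideways contact. I'll first measure grid noise at that angle and scan a known array, checking its shape, spacing and any damage by electron microscopy.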